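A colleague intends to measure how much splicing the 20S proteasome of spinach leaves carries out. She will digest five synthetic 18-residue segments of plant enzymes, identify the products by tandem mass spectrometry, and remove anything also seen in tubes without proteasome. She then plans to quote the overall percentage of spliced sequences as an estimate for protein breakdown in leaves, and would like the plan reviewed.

The main change is to replace the overall percentage with two. With constitutive 20S proteasome, roughly half of distinct products bearing a substrate end are called spliced, against one in eight internal ones, so short peptides exaggerate splicing in proteins. That pattern is not established for the spinach enzyme, but sorting the products costs little and will show whether it holds.

Her blank also needs support, since it cannot reveal splice-like fragments that the enzyme cuts from synthesis errors. She should look for deletions and other faulty chains in each undigested stock, reject products with the same junctions, and verify important hits using a separate synthesis.

She should then apply an eight-residue minimum to everything left. Products holding residue 1 or 18, in either partner if spliced, are terminal, and all others are internal. Within each set, she should divide the number of unique spliced sequences by the number of all unique sequences. The plan can go ahead with both shares reported and the pooled estimate for leaf proteins dropped.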